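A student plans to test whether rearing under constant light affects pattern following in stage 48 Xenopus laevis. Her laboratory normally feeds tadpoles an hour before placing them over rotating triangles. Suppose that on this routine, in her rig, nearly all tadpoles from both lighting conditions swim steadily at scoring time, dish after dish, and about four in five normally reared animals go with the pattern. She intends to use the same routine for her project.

Question 1. When does the timing of meals cause trouble in tadpole vision assays?

In pattern tests, satiated tadpoles around this stage often swim too little for their direction to be read. Many end up in the unscorable category, and the group can seem to see poorly. Withholding food for 24 hours works for the triangle test in animals reared at 16 °C. Color-avoidance training goes the other way: hungry tadpoles fail to learn, so they are fed directly before it and throughout. These points were learned through practice, and the fast has not been shown to be a requirement.

Question 2. Should this student change her feeding routine?

No. The purpose of a fast would be to get enough swimmers to score, and nearly all her animals already swim an hour after eating. That holds in her own rig and for both groups she will compare. Her normally reared tadpoles also follow at about the rate expected of sighted animals. Whether inactivity elsewhere comes from fullness or from a brief observation missing bouts of swimming, it isn't limiting her measurement.

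Question 3. How should she run the comparison?

She should feed all groups at the usual time, including blind controls. She puts three to five tadpoles in each 15 cm dish of 0.1× Marc's Modified Ringer's solution and sets the triangles circling the outer part at 18 degrees per second. After 15 minutes, she classes each animal as clockwise, counterclockwise or other, with other meaning motionless, crossing the center or colliding. She reverses the rotation, classes them again after 15 minutes, and averages the two phases.

Roughly two in five blind tadpoles travel with the pattern anyway, so she judges each group against that baseline and doesn't count the occasional still animal as blind. She should go ahead with fed tadpoles, as she intended.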